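Activity in thawed yeast membranes is easily misread as proof that their proton pump, Pma1, has survived. Frozen storage depresses the pump, and the remaining signal may come largely from other enzymes.

Similarly, medium made with heated serum still contains the signalling protein Wnt3a, but less of its carrier-bound form, probably because the carrier is damaged. Both routine treatments leave hardy components covering for a sensitive one.

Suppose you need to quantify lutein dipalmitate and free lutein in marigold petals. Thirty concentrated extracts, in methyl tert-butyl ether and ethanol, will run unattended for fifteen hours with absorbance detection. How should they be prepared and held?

Any holding temperature will act for hours on two unlike compounds. Cooling, our counterpart to freezing membranes or heating serum, could lower the diester while free lutein looks normal, understating esterification.

Here the concern is solubility. The related zeaxanthin dipalmitate loses around 11% of its signal hourly at 10 °C in this solvent, probably by crystallizing, yet is stable at 20 °C. Lutein esters are therefore suspect and need their own test.

1. Extract with 0.1–0.2% butylated hydroxytoluene against oxidation.
2. Store extracts dry at −20 °C and dissolve them just before analysis.
3. Set the tray to 20 °C.
4. Before the batch, inject the richest extract hourly for fifteen hours.
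5. If only the diester declines, dilute the extract and repeat the test.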